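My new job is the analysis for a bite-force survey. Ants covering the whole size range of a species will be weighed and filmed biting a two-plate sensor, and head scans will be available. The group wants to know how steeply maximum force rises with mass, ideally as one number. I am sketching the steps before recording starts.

A plain log-log fit would treat every bite as made in an equally good posture. Yet force changes with opening angle, and there is a leaf-cutter species whose large workers are known to bite plates at narrower angles on average. I need angles from the films, along with the usual adjustments for alignment, sensor leverage and contact point.

Then I can divide each force by the fraction of peak expected at its angle. But where is the peak? In those leaf-cutters, giving each size its own optimum adds roughly 0.05 to the uncorrected exponent, though whether the optimum really moves remains open. My choice of curve could end up in the number I hand over.

So I'll run three fits on the same bites: one optimum, an optimum per size class, and one optimum with stress or curve breadth changing with mass. I'll reserve some bites to score them. The group gets one exponent, from the simplest top performer, if the slopes agree or a clear winner peaks inside our angles. Otherwise I'll hand over the lowest and highest slopes.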